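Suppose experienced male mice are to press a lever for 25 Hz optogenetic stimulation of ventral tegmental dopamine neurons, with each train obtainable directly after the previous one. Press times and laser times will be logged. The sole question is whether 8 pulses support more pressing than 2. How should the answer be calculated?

Press rate rises with train length and then levels off, probably at a speed limit. Trains of 4, 8 and 16 pulses share that plateau, and a 1 s lockout separates them. Two pulses lie below it, so immediate re-arming already distinguishes this pair.

Trains occupy time, so calculate rate as presses outside stimulation divided by time outside stimulation. Test both lengths in each mouse, counterbalanced, and subtract the 2-pulse rate from the 8-pulse rate. Labs' results vary, and this difference doubles as your local check. Keep immediate re-arming.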